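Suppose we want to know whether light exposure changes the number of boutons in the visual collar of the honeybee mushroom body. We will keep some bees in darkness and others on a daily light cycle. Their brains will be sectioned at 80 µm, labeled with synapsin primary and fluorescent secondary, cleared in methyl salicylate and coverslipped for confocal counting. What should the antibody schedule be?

A hasty answer would double the staining time for no good reason. You hear "bee sections" and "synapsin," and you remember that such sections are sometimes stained twice. But recall what happens to those sections. They are stained, anchored in a gel, digested with proteinase K and physically expanded, and they generally come out dimmer than ordinary preparations. Repeating both antibodies after digestion appears to help there, although that rests on anecdote.

Now follow our sections to the microscope. They are cleared and coverslipped. Clearing makes the tissue transparent by matching refractive indices, and it involves neither digesting the proteins nor swelling the specimen to several times its width. The reason for the second round is therefore absent.

Our effort belongs in making a fair comparison. We stain both groups together, check a section without primary, and sample the same part of the collar at the same depth and settings. We count without knowing which bees saw light. For the schedule, we choose the ordinary one, with a single incubation in each antibody.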